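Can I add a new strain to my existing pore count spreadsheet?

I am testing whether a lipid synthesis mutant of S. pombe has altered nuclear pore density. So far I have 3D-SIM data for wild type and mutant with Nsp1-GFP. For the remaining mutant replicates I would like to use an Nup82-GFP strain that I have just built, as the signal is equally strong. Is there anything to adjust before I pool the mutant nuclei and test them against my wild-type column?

Keep them separate, and get an Nup82-GFP wild type first. The number of spots you detect depends reproducibly on which nucleoporin carries the tag. Equal signal does not make two markers interchangeable, and neither does their being binding partners. Pooling would mix any marker offset into your mutant effect.

Run the two wild types side by side from several independent cultures. This gives you the new baseline and the direction and size of the offset. You cannot look up a dependable conversion, as the cause is unknown and the evidence rests on few replicates and one pipeline.

Then include the Nup82-GFP wild type whenever you image the new mutant, because even one strain varies between experiments. For nuclei at the same cell cycle stage, calculate:

Relative density = (spot count / convex hull area) / mean density of that experiment's same-marker wild type.

Treat your Nsp1 data likewise, provided each experiment had its own control. If the ratios agree across markers, you have useful confirmation. Should Nup82 give lower raw counts, that alone would show neither missing pores nor a faulty tag.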